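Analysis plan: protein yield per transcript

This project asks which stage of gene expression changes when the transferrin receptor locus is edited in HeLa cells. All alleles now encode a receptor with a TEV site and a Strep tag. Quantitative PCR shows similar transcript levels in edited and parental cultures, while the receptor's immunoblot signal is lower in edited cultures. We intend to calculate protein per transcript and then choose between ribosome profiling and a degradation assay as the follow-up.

Blot both lines with and without TEV treatment, and calculate protein per transcript from the cleaved samples only. Small tags can smear bands and depress their signal at normal abundance, which would mimic a translation or stability defect here.

Prepare unheated lysates from independent cultures, omitting SDS and cysteine-alkylating inhibitors. Incubate matched portions with protease or buffer, long enough for the digested receptor to lose its tag signal and form a single band near the parental position. Denature, run everything together, and detect a retained epitope. Integrate the full band region and correct for loading.

For each treatment, compute R as mean edited signal over mean parental signal, with a confidence interval across cultures. Relative protein per transcript is the cleaved R divided by the edited-to-parental mRNA ratio.

Pursue either follow-up only if R stays low after complete digestion. Recovery to about one leaves no deficit to explain. Since the precedent is a single protein, corroborate the outcome by staining permeabilized cells for native receptor, and confirm that digestion spares the parental signal.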